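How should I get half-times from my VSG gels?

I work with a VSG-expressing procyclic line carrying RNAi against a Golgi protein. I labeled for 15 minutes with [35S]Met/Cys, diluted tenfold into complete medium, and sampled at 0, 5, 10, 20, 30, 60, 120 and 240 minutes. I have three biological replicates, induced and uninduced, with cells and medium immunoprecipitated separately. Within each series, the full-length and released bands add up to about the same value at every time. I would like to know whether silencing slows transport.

Best answer: You can fit these data as they are with an ordinary exponential decay.

The thing to rule out in such lines is labeling that carries on after dilution. In some it lasts up to 30 minutes, which disguises early precursor loss and is a reason to start the chase with cycloheximide. It reveals itself as a rise in full-length plus released signal. You sampled that window closely, and your sum is constant in both conditions, so dilution ended your pulse. Repeating the work with a translation inhibitor would only add something that might disturb trafficking. The steady sum also argues against appreciable degradation or declining recovery.

Here is how to do the analysis.

1. Quantify the bands from an unsaturated exposure, subtract local background, and make sure that each lane represents the same number of cells.
2. Within each series, divide every full-length value by the full-length value at time zero. This gives F(t). Keep the early points, since they are valid measurements of transport.
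3. Fit F(t) = exp(−kt) to each replicate, and check that the points scatter around the curve without a systematic bend.
4. Convert each rate to a half-time with ln(2)/k, and report a mean and confidence interval for each condition.
5. Compare induced with uninduced cells, pairing cultures that were split from the same flask. A ratio of half-times with a confidence interval wholly above one supports slower transport after silencing.
6. Plot the released fragment alongside, so readers can see it accumulate as the precursor declines.

If a half-time comes out longer than your 240-minute chase, describe it as an imprecise extrapolation. Remember too that the number covers ER exit, delivery to the surface and cleavage together, so a delay does not by itself place the defect in the Golgi.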